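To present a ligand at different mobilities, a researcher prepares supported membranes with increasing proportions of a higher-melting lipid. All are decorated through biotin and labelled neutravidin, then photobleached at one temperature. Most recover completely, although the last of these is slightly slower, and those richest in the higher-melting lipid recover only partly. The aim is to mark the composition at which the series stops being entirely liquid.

Recovery curves arise as unbleached protein rides its anchors into the darkened area. Their height reflects how much fluid is connected, while their timing reflects how easily it is crossed.

As gel accumulates, it first forms scattered obstacles, often optically invisible, and only later cuts off routes. Speed therefore falls before height does, and the first incomplete recovery places the boundary too late. A lipid phase diagram can err in the same direction, since neutravidin attachment itself appears to induce gel just above the melting range.

So separate the two quantities. Height gives R = (final − postbleach)/(prebleach − postbleach). Half-time t gives D = 0.224w²/t for a short, even bleach of a disc of radius w. Plot both against composition, including an identically coated, fully fluid reference. Suspect domains wherever D leaves its plateau while R remains near one.

Because that slowing is slight, the crucial test is atomic force microscopy of those compositions at the same temperature, both before coupling and an hour afterwards. Topography only suggests gel, so see whether heating reversibly removes the new features.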